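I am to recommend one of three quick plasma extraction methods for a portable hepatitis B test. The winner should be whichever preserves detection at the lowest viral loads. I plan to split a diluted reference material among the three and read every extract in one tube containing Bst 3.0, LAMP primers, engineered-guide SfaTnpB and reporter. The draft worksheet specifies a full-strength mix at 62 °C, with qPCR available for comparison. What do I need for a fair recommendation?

A rushed comparison would fail all three extractions for a fault in the readout. At 62 °C that mix copies the target but produces no signal, however clean the extract. Primers plus polymerase already hold SfaTnpB back. If, as I think likely, heat weakening it further accounts for much of the loss, I am asking too much of a struggling enzyme. Yet easing down to 54 °C won't rescue the full-strength mix, even though the nuclease by itself works there.

I need to change temperature and composition together. This pair is most sensitive at 46–48 °C in a diluted reaction, so I'll use 1.2 μl of primer mix in 35 μl, incubate for 40 minutes at 48 °C and finish with 5 minutes at 80 °C.

First I'll dilute purified target alongside no-template controls, looking for fluorescence down to a few copies per microlitre. I won't require a ladder, because cool reactions can report well without one. Once that baseline holds, I'll compare the extracts, cross-check them by qPCR, and recommend the method that reliably gives signal from the lowest input.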